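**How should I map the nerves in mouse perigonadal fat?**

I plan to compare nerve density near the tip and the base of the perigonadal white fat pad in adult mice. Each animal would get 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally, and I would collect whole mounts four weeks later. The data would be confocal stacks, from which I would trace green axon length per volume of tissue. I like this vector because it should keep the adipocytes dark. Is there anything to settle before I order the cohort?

**Best answer**

Your density figure depends on hSyn1 labelling all the kinds of axon you mean to count. In mouse inguinal fat, systemic AAV9 with this promoter can label just a few fibres and miss those positive for tyrosine hydroxylase (TH) or CGRP, the usual sympathetic and peptidergic sensory markers. You would get a clean image of a sparse, biased sample. Results differ between labs, and it is not established whether perigonadal fat has the same problem, so run a pilot.

1. Inject a few mice with your intended batch, dose and route. Give a control mouse saline so that you can recognise autofluorescence.
2. Collect the pads at four weeks, sampling both tip and base.
3. Co-stain for GFP, TH and CGRP in separate channels. The two markers matter most, because they reveal axons whether or not the virus labels them. Anti-GFP alone does not recover the missed fibres in inguinal fat.
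4. Image all samples with the same settings. Find the TH-positive axons first and see whether they carry reporter above the saline background, then do the same for CGRP.
5. If both classes are covered in both regions, keep hSyn1 and order the cohort.
6. If either is missed, repeat with AAV9-EF1α-EGFP, holding the dose and route constant. In inguinal fat, EF1α reaches both classes throughout the depot, though not necessarily every axon, which makes it the first alternative to try in yours.
7. Judge the vectors on axon coverage before background. EF1α lights up more non-neuronal cells, but you can trace around a bright cell, whereas you cannot trace an unlabelled axon.

If EF1α labels the classes that hSyn1 misses, use it for the cohort. Only if both fail should you turn to the injection, titre and capsid.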